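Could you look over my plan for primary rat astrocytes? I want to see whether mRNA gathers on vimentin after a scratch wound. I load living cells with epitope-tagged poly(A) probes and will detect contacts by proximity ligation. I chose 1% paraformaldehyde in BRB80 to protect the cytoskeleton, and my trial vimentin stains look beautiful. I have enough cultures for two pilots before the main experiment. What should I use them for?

Spend both pilots on fixation. Paraformaldehyde can hide RNA–vimentin contacts from proximity ligation, and BRB80 does not rescue them. Your stains cannot reveal this, because immunofluorescence can look equally good under fixatives that yield quite different numbers of puncta.

Since your probes bind before the cells are fixed, let vimentin determine the treatment. After 15 minutes of recovery in growth medium, give half the coverslips 10 minutes in methanol and 2 minutes in acetone, customarily at −20 °C, then three PBS washes. Process the rest your current way.

For each fixative, include untagged probes and cells given 6 mM acrylamide for 4 hours to disrupt vimentin. Both should be nearly blank. Take whole-cell stacks of about 30 cells per condition, divide puncta by RNA probe volume, and repeat in the second pilot.

I expect methanol and acetone to give more specific signal with no detectable drop in probe volume. That expectation rests on limited evidence, so adopt whichever gives the most specific signal in your astrocytes while preserving RNA and filaments.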